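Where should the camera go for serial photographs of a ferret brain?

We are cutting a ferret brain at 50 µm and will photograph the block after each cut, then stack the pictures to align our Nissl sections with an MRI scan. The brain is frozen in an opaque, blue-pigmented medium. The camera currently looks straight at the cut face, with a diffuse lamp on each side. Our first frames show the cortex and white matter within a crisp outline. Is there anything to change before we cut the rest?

Best answer: Keep your arrangement. Face-on photography causes trouble with paraffin, because tissue below the cut shows through the translucent wax. Those blocks call for an oblique camera, a polarizer passing the surface reflection, and a lamp a few degrees off Brewster's angle, since the exact angle mostly shows knife marks.

Your brain is frozen in opaque medium, which already hides the tissue buried beneath it. Tilting the camera would only give you foreshortening to correct. Lock the focus, exposure and lamps, photograph a scale in the cutting plane, and carry on.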